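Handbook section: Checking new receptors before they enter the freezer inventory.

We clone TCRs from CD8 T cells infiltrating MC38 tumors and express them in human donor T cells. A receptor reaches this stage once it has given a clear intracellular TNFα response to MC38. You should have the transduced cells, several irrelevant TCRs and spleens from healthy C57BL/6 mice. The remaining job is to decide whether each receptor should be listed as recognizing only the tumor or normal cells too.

Base this decision primarily on CD107a, with TNFα in the same panel. A self-reactive TCR can degranulate clearly against splenocytes while its TNFα barely leaves background. Normal cells probably present less antigen, and degranulation takes less stimulation than cytokine production. **Never clear a receptor on negative TNFα alone.**

1. Coexpress mouse CD8α and CD8β, because human CD8 works poorly with mouse MHC.
2. Plate candidates and irrelevant TCRs with medium, MC38, fresh splenocytes and cultured splenocytes. Dye-label the splenocytes so you can exclude them later. Cultured cells can reveal reactivity, although the reason is unsettled.
3. Titrate a known peptide onto splenocytes with its matching TCR. This gives each marker's detection limit, which a saturating dose cannot do.
4. Add fluorescent anti-human CD107a as the cells meet, because surface exposure is brief.
5. Add brefeldin A and monensin after one hour. These retain TNFα and protect the internalized antibody's signal, respectively.
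6. At five hours, stain for viability, human CD8, mouse CD8, mouse TCRβ and intracellular human TNFα. Gate on live, dye-negative human cells bearing the TCR and coreceptor, so untransduced cells do not dilute the response.
7. For each marker, subtract the higher of two backgrounds: the same TCR in medium, or irrelevant TCRs on matched targets. Start by calling self-reactivity at a reproducible excess of three standard deviations of the negative controls in either marker. CD107a alone counts. TNFα fold-change cutoffs do not transfer, because the backgrounds differ.
8. Confirm weak positives by blocking or deleting MHC class I.
9. Enter "provisionally tumor-specific" only if both markers are negative on normal cells and the controls worked.

The gap between markers is known from few receptors, so compare both on your own plates. Splenocyte reactivity does not prove toxicity, and its absence does not clear other tissues.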